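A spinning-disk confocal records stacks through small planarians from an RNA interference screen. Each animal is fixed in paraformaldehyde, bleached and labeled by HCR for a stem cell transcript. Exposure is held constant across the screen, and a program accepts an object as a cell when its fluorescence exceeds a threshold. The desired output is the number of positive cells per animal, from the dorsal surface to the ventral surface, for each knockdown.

A hasty count would mistake faint interior cells for absent ones. To see why, write a cell's signal at depth z approximately as

I(z) = B × A(z) × R × M × T(z).

Here B is brightness near the surface, A is relative reagent access, R is retention through washing, M is fluorescence surviving mounting, and T is optical transmission. Detection requires the whole product to exceed the threshold.

Proteinase K mainly raises A, so dim cells can still fail. DEEP-Clear S1 raises both A and B, and digestion adds nothing further. Therefore, follow bleaching with S1 for 30 minutes at 37°C. It may extract lipids and loosen tissue, although that is unproven.

To raise R about threefold, remove probes with four 30-minute washes in HCR wash buffer near 23°C instead of 37°C. Irradiated and no-probe animals test whether specificity survives.

Scale S4 sends M to zero, so choose 80% glycerol or ProLong Glass.

Evidence for these gains is narrow. Plot I against z, and verify deep counts manually in single planes.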